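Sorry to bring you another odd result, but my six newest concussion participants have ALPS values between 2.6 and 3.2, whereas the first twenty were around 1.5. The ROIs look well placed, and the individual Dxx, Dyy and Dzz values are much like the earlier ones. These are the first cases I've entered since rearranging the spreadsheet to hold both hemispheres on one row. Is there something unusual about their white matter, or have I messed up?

It's almost certainly the spreadsheet. ALPS is just a ratio of those diffusivities, so ordinary inputs can't give an extraordinary index. Halving your new values gives 1.3 to 1.6, right alongside the first twenty, which suggests a lost factor of two.

I'd check these in order:

- The left and right indices may be added together instead of averaged. If each side is about 1.5 and only the combined value is high, change that cell to their average.
- The numerator may be a sum while the denominator is an average, or it may add four Dxx values while the denominator adds only two. Use the same operation and number of cells above and below the line.
- The references may point to the old column positions. Picking up diffusivity along the fibres (projection Dzz or association Dyy) in the numerator can also give values in this range. Click into the formula and check each highlighted cell against its heading, then check that the pasted data follow the new column order.

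The quickest test is to work out one new participant on a calculator, straight from the original ROI output. For each hemisphere, ALPS is (projection Dxx + association Dxx) divided by (projection Dyy + association Dzz). Then average the two sides. If you get about 1.5, the sheet is at fault. If you still get about 3, check the export for swapped ROI or axis labels. In the projection region Dzz should be the largest value, and in the association region it should be Dyy.

Fix the formula rather than halving the results, since halving would hide a wrong reference. Keep separate columns for left, right and mean ALPS, and run all 26 participants through the same calculation. Enter one of the original twenty in the new layout as a permanent check, because it should reproduce their old value exactly. You shouldn't need to redraw or rescan anything.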